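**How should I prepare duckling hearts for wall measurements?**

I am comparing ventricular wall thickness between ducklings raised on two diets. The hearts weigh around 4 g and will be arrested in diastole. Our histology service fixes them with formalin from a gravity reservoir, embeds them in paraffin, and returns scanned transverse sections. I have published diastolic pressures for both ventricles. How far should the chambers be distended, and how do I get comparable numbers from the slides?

Most people would start by fixing each ventricle at its normal diastolic pressure, and that is the right choice here.

Deliberate underfilling matters when small bird hearts are filled with cryo-embedding medium and frozen whole. In that preparation, even one predicted stroke volume can rupture the right wall, probably because the medium expands as the wall stiffens, so half that volume is used. Your hearts go through formalin into paraffin and never freeze. You can follow ordinary pressure fixation.

1. Rinse out the blood with arresting solution, then blot and weigh each heart.
2. Cannulate the ventricles, clear any air, and tie off open vessels so that the chambers hold pressure.
3. Set the reservoir level for each side to its published end-diastolic pressure. Each mmHg corresponds to about 1.36 cm of water above the heart.
4. Run in the buffered formalin, check for leaks, and maintain pressure until the walls hold their shape. Finish by immersion, keeping pressures and times identical for both diets.
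5. Slice perpendicular to the long axis, since slanted cuts make walls appear thicker.
6. Process and embed the slices, including both diets in every batch.
7. Choose the same anatomical level in all birds. The apical end of the muscular right atrioventricular valve is a useful landmark.
8. Check the scan calibration and hide the diet labels. Average ten well-spaced readings along each free wall on two sections, replacing any folded or damaged sections.
9. Adjust for heart size by dividing thickness by 2 × √(A/π), where A is the whole cross-sectional area.
10. Compare the diets using one value per ventricle per bird, and report each difference with its confidence interval.

Paraffin processing shrinks tissue, so your numbers will not exactly match those in a living duckling. State the pressures and processing schedule when you report them.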